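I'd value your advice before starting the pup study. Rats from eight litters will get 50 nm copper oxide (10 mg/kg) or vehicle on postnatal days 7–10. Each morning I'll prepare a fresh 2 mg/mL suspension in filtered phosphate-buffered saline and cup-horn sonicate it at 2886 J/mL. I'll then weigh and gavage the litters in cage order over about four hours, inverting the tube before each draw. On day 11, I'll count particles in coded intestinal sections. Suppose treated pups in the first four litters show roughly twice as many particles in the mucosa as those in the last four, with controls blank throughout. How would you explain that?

Let's follow a particle from the moment the sonicator stops. We have bare copper oxide at 2 mg/mL, so it collides with its neighbours constantly, and roughly 150 mM salt screens the repulsion that would keep them apart. There is no protein to coat it. Within minutes it is probably in a cluster, and over hours that cluster can grow to microns and settle, while phosphate may also alter its surface. Inverting the tube lifts the clusters but does little to break them up.

Now we send it into a pup. The first litters receive material averaging about an hour old, and the last receive material averaging three hours old, on all four days. Larger clumps cross mucus poorly, enter cells less readily and settle faster in the syringe. Even at equal mucosal mass, we would count fewer objects, since clusters only about a quarter to a half wider can hold twice the material. Twofold is well within reach, and vehicle controls would stay blank regardless.

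Could the pups themselves differ? Milk in the stomach affects acidity, and hence how much copper oxide dissolves, but we would need that or some other litter trait to line up with cage order. That is possible, particularly if later litters wait away from their dams, but less likely. Clearance also fits poorly: with a common collection time, the first litters have had longer to clear particles and should show fewer.

So our likeliest explanation is that the suspension aggregates during the session, giving later litters a coarser dose, and we should not read the gap as litter biology. Before starting, we should measure particle size and copper delivered through the gavage needle at zero, one, two and four hours. We should then sonicate a fresh aliquot for each litter and dose after a short, fixed delay, preferably in water or another vehicle shown to keep it dispersed, and rotate the litter order daily.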